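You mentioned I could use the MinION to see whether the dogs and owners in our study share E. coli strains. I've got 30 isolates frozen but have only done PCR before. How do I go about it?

Sequence each isolate's whole genome, then count the differences between them. If you can do PCR, you can manage this in about a week.

1. Get an R10.4.1 flow cell and the Rapid Barcoding Kit 24 V14 for a six-isolate practice run, plus a second flow cell for the rest. Arrange access to a computer with a suitable GPU.
2. Streak each stock and grow one colony overnight.
3. Extract DNA with a genomic column kit, including RNase. Measure it by Qubit, since NanoDrop often overestimates.
4. Barcode about 200 ng per isolate, following the current protocol. Include one isolate extracted twice to reveal your error level.
5. Load without introducing air, which destroys pores. Run to at least 50× coverage, about 250 Mb per isolate (ideally 100× for SNPs), and use super accuracy basecalling.
6. Run EPI2ME's wf-bacterial-genomes in isolate mode for assemblies, sequence types and resistance genes without coding.
7. Within each shared sequence type, call SNPs against one member's assembly with both Clair3 and PACU, since Clair3's --haploid_precise setting can discard real SNPs that it mistakes for mixed bases. Check sites from either caller in every isolate's reads, masking uncertain bases, ambiguously mapped repeats and recombination. Borrow a bioinformatician for this step.

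Dog and owner isolates within roughly 10 to 20 SNPs suggest recent sharing, though not its direction. A mismatch doesn't exclude sharing, because one colony can miss other gut strains.

If these 30 are all you plan to sequence, a commercial service may be cheaper.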